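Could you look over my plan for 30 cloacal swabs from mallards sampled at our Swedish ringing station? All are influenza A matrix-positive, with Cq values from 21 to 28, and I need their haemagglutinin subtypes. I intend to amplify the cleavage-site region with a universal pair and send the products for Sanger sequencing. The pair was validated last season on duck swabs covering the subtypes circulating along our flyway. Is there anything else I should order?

Sequencing with one universal pair is the usual approach, and its weakness is that it can miss lineages unlike those it was validated on. That happens when avian primers meet European swine viruses, which call for a pool with one pair per lineage. Your pair was recently validated on ducks from your own flyway, so that concern does not apply. Go ahead without ordering extra primers. Run the established RT-PCR with positive and negative controls, purify and sequence the products, and assign subtypes against current avian references.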